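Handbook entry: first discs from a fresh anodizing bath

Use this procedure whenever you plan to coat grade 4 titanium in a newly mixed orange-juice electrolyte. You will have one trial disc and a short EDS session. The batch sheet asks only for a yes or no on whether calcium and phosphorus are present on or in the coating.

1. Mount the rinsed, dried disc whole, coating upward. Sectioning matters when ranking anodized coatings by Ca/P, which can read several tenths higher from above. A presence check doesn't depend on that ratio.
2. Collect spectra from several areas at 12 kV, so one stray particle cannot determine the answer.
3. Look for calcium near 3.69 keV and phosphorus near 2.01 keV. These peaks establish the elements, without identifying a phase.
4. Enter yes if both stand clearly above background across the areas. Otherwise, enter no.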